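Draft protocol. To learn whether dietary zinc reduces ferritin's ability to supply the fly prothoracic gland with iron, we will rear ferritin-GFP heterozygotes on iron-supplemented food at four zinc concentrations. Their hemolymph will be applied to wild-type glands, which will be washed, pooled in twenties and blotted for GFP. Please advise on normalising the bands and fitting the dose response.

Comments. The curve would describe tagged shells, whereas the question concerns their contents. Where one shell holds thousands of units, ample delivery may leave almost no tag behind.

Here even the lowest-zinc lane is likely to be empty. Ferritin-GFP can be undetectable in these glands, possibly because there is only about one tag per thousand iron atoms, or because the tag interferes with uptake. However you normalised it, a flat line would look like evidence that zinc does nothing. Fit the curve to relief of iron starvation instead.

1. Use AGBE-knockdown glands, which need iron and retain normal vesicle traffic.
2. Culture for 24–48 hours, including medium-only controls and zinc-matched medium to reveal direct zinc effects.
3. Confirm that rescue survives validated donor transferrin-1 knockdown, and is not reproduced by free iron or hemolymph from chelator-fed donors.
4. Run the zinc series with untagged, transferrin-depleted donors.
5. Fit the fall in Alas transcript relative to medium alone, checking that red fluorescence fades too.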